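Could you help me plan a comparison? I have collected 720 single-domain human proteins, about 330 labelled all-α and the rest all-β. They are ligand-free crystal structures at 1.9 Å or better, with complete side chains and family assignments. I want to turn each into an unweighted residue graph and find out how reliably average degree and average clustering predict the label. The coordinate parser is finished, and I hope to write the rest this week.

Most people would begin by connecting Cα atoms within about 8 Å, see the classes overlap, and reach for features that record sequence separation. The main trouble, though, is the 8 Å. It gives both folds plenty of triangles. Around 5.5 Å your two averages should suffice, probably because triangles persist along helices and become scarce in sheets.

1. Set aside whole families for testing before you look at any plots.

2. Scan the cutoff, which is the step that matters most. Go from 5.0 to 6.0 Å by tenths, then to 8.5 Å by halves, leaving consecutive residues connected. Expect the classes to part below roughly 6 Å. At 5.0 Å, expect almost no clustering, and the classes may even trade places.

3. For every graph, compute k = 2E/N from its E edges and N residues. Compute C as the mean of 2t/[d(d−1)], where a residue has d neighbours sharing t edges. Use zero when d is below two.

4. Train a logistic regression on k and C for each cutoff, and choose among them by cross-validation within the training families.

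5. Score all-α and all-β separately on the test families. Say how wide the working range is, and tie any overlap to the distances you tried.

6. Since you have side chains, also build a version that is less sensitive to distance. Connect only consecutive residues, main- or side-chain hydrogen-bond donors and acceptors within 3.8 Å, side-chain carbons of hydrophobic pairs within 5.0 Å, side-chain nitrogen and oxygen of oppositely charged pairs within 6.0 Å, and disulfide sulfurs within 2.2 Å. Repeat steps 3–5, tuning the hydrogen-bond distance first. Roughly 3.4–5.0 Å should work, while 3.2 Å is too tight. Connecting every heavy-atom contact will not do the same job.

Keep your claim to these two classes, because α+β and α/β proteins overlap both.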